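Vaccine analysts might reasonably assume that a preservative has no bearing on a potency test. But thimerosal reaches the detection plate and dims the signal, possibly by harming antibody or antigen. Because that competitive test reads dimness as more antigen, potency can be overstated. Any assay can be misled by ingredients that its standards lack.

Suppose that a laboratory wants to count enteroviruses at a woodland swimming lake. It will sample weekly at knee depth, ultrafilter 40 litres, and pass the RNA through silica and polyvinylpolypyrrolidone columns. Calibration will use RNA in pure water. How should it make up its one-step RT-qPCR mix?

Once again, only the samples carry extra ingredients into the test, so their effect gets mistaken for a difference in quantity. The lake's equivalent of thimerosal is humic matter from decayed leaves. Here, though, weaker signal means less virus, and the lake would look too clean. Vaccine analysts can match their reference to the formulation, but lake water has no fixed recipe.

The customary protective additive, bovine serum albumin, may buy one amplification cycle or nothing. T4 gene 32 protein can buy five to eight, although the evidence is sparse and not every laboratory agrees. Start with 25 ng/µL of it plus 400 ng/µL albumin, including in standards. Check the benefit by adding known viral RNA to extract and water, with and without the protein. Keep spiking every sample, and dilute or repurify those running over two cycles late.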